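In Streptomyces sp. MC1, mating with E. coli carrying the integrative plasmid pSC001 yields exconjugants (recipients that acquired the plasmid) on casein starch agar (CSA), but none on the usual soy flour mannitol agar (SFM). MC1 grows on SFM, so trying only that agar would wrongly suggest that the strain cannot be conjugated. The cause is unknown.

With MC1 on CSA, the donor S17-1 also typically gives 10 to 30 times more exconjugants than the usual, nonmethylating ET12567/pUZ8002. S17-1 methylates its DNA but differs in other ways too, so a gain from other methylating donors isn't established. In many Streptomyces strains that destroy methylated DNA, methylating donors give far fewer exconjugants.

Beyond that, neither ranking is established for other strains or plasmids. With a new Streptomyces or related actinomycete, compare both agars and donors in your first attempt:

1. Pour SFM and CSA, each with 10 mM MgCl₂. CSA contains 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.0.

2. Heat one batch of spores at 50 °C for ten minutes, then pregerminate in broth at 37 °C for two hours.

3. Plate 10⁷ spores with 10⁷ washed donor cells for each agar and donor pairing. Include plasmid-free donor controls, which should give no resistant colonies.

4. Incubate at 30 °C for 14–20 hours. Overlay with nalidixic acid to suppress the donor and an antibiotic selecting for the plasmid. For MC1 with pSC001, 50 µg/mL each of nalidixic acid and apramycin works, calculated over the whole plate volume. Check these concentrations against your isolate.

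5. Count colonies on day ten, including odd ones. On selective CSA with added magnesium or calcium, MC1 exconjugants are yellow, shiny, creamy and nonsporulating, so they could be mistaken for contaminants. They look normal again on plain CSA.

6. Restreak on selective agar without those salts, and confirm integration by PCR across both plasmid–chromosome junctions.

If every pairing fails, test your donors and plates with a recipient known to conjugate. If that fails too, troubleshoot the materials and handling. If it works, try your isolate as unheated, homogenized 24-hour mycelium with 60 mM CaCl₂ replacing MgCl₂. In MC1, this salt swap raises yields two- to threefold with mycelium but usually lowers them with spores.

Skip the comparison if your standard protocol already supplies enough clones or if you deliver DNA without mating. Otherwise, let the plates decide. Keep SFM with ET12567/pUZ8002 if it gives enough verified clones, and switch to the best pairing if it does not.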